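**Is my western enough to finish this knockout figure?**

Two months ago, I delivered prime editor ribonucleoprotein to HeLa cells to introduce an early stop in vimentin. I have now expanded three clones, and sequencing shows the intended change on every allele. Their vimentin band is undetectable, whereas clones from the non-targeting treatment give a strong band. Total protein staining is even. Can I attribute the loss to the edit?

**Best answer:** Comparing protein with a non-targeting control is standard, and its weakness appears in freshly transfected pools. While present, a targeted nickase can lower protein without making an edit, and steady mRNA does not exclude that. For those samples, you would test the same pegRNA with a nickase missing the reverse transcriptase and obtain efficiency from sequencing.

Your cells received a short-lived ribonucleoprotein two months ago. No editor remains to act on the gene, and you have already established that the clones are homozygous. You can go ahead with your interpretation without adding a nickase group.

Quantify the blot normally. Subtract local background, divide each vimentin signal by its lane's total protein, and express the result relative to the control clones. Make sure the control bands are unsaturated, and describe the edited clones as having no detectable vimentin. State where the antibody binds, since one that recognizes a region after the stop would miss a truncated product. Then show all three clones alongside their genotypes.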